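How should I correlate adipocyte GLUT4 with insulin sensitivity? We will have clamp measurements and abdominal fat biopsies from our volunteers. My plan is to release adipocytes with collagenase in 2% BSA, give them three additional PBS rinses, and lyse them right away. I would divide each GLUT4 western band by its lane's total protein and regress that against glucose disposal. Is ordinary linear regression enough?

A regression on those values could mistake differences in leftover albumin for differences in GLUT4. BSA can stay with human adipocytes through three additional rinses, and both protein assays and lane stains count it as sample. A volunteer whose preparation retains more will appear to have less GLUT4, even with evenly stained lanes. Some antibody pairs also give a false band near 60 kDa, which is easily confused with GLUT4 at about 54 kDa.

Deal with this before collecting tissue. Digest for 45–60 minutes at 37°C in BSA-free Krebs-Ringer-phosphate, pH 7.4, containing 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin. Filter at 250 µm, then wash three times in BSA-free DPBS with the same glucose and gentamicin before lysis. That removes both the bias and the false band.

Limited evidence suggests that cell recovery holds up, so check yield and integrity on your first biopsy. Linear regression is a reasonable starting model, but fit it to measurements from cells isolated without BSA.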